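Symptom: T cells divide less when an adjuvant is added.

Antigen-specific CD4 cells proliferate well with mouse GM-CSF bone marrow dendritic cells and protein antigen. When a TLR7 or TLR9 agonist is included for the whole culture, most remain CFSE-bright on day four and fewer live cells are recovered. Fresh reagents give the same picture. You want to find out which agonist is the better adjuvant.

Most people first add IL-2 or a nitric oxide synthase inhibitor. IL-2 does fall, but replacing it will not restore division. The inhibitor barely helps because the agonists induce prostaglandin E2 (PGE2) alongside nitric oxide. Cyclooxygenase must be blocked at the same time.

1. Rebuild the assay in 48-well plates, using 1×10^5 dendritic cells and 5×10^5 labelled T cells per well. Prepare vehicle and agonist conditions with and without antigen, using 25 μg/ml ovalbumin for OT-II cells.

2. **At plating, give each condition solvent, 40 μM L-NMMA, 10 μM indomethacin, or both inhibitors.** Expect modest improvement from indomethacin and synergistic rescue from the pair.

3. Run 0.1 μM cognate peptide without inhibitors to break ties among agonists that eliminate the protein response.

4. On day three or four, assay nitrite with Griess reagent, and PGE2 and IFN-γ by ELISA. Adjust inhibitor doses against leftover nitrite and PGE2 if division remains poor.

5. Score CFSE dilution, viable numbers and dead CD4 cells on day four. Inspect antigen-free wells too, where TLR7 stimulation can still cause death.

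6. Calculate agonist plus antigen ÷ antigen alone separately for each arm, as inhibitors also boost the control.

7. **Keep both the rescued and the uninhibited results.** The first estimates stimulation and the second measures suppression. An agonist that excels after rescue but otherwise produces abundant mediators and deep suppression may be the weaker adjuvant.

8. Test dependence on timing and precursor number by culturing 5×10^3 T cells with 1×10^5 dendritic cells for two weeks, feeding as needed. Add congenic reference cells at harvest and calculate yield as reference cells added × target events ÷ reference events.

9. Settle the choice in immunised mice near day eleven, because day four can be uninformative and the evidence tying these mediators to poor adjuvanticity is limited and correlative.

The inhibitors are assay tools and should not be expected to improve immunisation. Human cells, other dendritic cell types and washout protocols each need their own validation.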